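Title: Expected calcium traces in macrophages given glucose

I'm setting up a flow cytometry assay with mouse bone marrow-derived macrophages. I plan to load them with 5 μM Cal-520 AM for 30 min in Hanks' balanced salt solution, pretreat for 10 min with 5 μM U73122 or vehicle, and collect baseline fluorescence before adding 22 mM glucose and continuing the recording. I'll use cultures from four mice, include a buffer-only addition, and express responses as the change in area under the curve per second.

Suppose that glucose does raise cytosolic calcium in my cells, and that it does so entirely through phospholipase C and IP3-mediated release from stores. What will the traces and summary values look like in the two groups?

I'll follow the calcium from store to number. Glucose activates phospholipase C, IP3 opens channels in the endoplasmic reticulum, and released calcium binds Cal-520 before being pumped back or exported. Store depletion may also draw calcium in from the Hanks' solution, but that entry depends on the initial release, so blocking phospholipase C should remove both. The cytometer samples each cell once, so any individual oscillations will merge into a smooth population trace.

Could U73122 suppress the signal some other way? It is lipophilic and reactive, so I consider membrane damage, dye loss or disturbed stores. Dye loss would lower fluorescence, while calcium leakage could raise the baseline. To change the predicted comparison, though, these effects would have to create an apparent response after glucose addition, and that is unlikely at 5 μM for 10 min. Extra suppression would only flatten a trace that should already be flat. It would matter when inferring the mechanism from real data, but here the mechanism is given.

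The inhibitor could also be lost to protein, thiols or plastic before reaching the enzyme. In protein-free Hanks' with a fresh dilution, 5 μM is a normally effective dose, so I expect at most a small residual response. Finally, dye leakage and mixing artefacts could enter the area calculation, but they should be small over a short recording, and the buffer addition estimates them.

I therefore expect vehicle-treated cells to show a steady baseline followed by a rise after glucose, probably peaking and then easing towards baseline or a lower plateau. Their change in area under the curve per second will be clearly positive. U73122-treated cells should stay near their own baseline, even if that is slightly shifted, giving a value near zero and similar to buffer alone.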